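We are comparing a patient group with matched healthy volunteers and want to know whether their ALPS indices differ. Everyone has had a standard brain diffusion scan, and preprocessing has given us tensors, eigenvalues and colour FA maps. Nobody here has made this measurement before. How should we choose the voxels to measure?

Most people choose pure blue and green voxels, but these can hide left–right crossing fibres even when FA looks normal. Such fibres inflate ALPS, sometimes by as much as a disease effect, and not necessarily equally across groups.

Instead, calculate λ2/λ3 (middle over smallest eigenvalue) and blacken colour FA voxels exceeding about 1.8. Pilot this empirical threshold to verify that it removes known crossings and preserves coherent tracts. Then, blinded to group, draw your projection and association regions clear of black voxels. Present conventionally placed results alongside, since the mask can also discard genuine perivascular signal.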